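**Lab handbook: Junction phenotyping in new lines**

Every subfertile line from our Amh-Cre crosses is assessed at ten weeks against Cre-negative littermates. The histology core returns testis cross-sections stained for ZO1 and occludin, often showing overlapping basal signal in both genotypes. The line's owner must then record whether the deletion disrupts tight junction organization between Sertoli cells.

Base that entry on whole-mount tubules. The core's edge-on slices can look normal despite severe fragmentation.

1. Decapsulate a fresh testis and tease it apart in PBS to free the tubules.
2. Digest with 1 mg/ml collagenase (5 minutes, room temperature) to remove interstitial cells. Wash.
3. Preserve the junctions in PBS with 1% paraformaldehyde and 2 mM CaCl₂ (5 hours, 4°C). Wash.
4. Incubate in PBS with 0.25% Triton X-100 and 0.05% Tween 20 (25 minutes) to admit antibodies. Wash.
5. Reduce background with 5% BSA, 10% fetal bovine serum and 0.1% Tween 20 in PBS (1–2 hours).
6. Label ZO1 and WT1 (overnight, 4°C) to show borders and nuclei. Wash, add secondaries (1–2 hours), wash and mount.
7. **Project confocal stacks of the near junctional layer only.** This face-on view exposes gaps that the far wall could mask.
8. Compare outline continuity across several regions per mouse, because stages differ. Broken littermate outlines suggest technical damage.

Sensitivity to mild defects is unknown, and continuous ZO1 does not prove sealing, so check suspected leaks with a biotin tracer.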